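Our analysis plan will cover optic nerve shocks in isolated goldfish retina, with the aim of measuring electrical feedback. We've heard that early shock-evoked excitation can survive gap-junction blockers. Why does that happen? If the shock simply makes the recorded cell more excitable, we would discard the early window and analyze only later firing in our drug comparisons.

The cause is unknown, even in salamander retina, where the effect occurs. Changed intrinsic excitability, incomplete uncoupling and chemical excitation are all candidates, so discarding the window could discard real feedback in goldfish.

Score any excitation and suppression separately in the same cells before and during 100 µM meclofenamic acid. Consider coupling for a phase that disappears while antidromic and resting activity continue. If excitation survives, confirm uncoupling and try glutamate blockers before labeling it intrinsic. Keep the early window in the plan as a separate outcome.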